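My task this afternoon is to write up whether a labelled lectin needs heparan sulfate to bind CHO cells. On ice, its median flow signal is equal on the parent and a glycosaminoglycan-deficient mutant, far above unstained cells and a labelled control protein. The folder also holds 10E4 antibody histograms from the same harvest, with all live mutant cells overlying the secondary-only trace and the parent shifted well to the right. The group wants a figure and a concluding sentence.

Equal binding can mislead when a supposedly deficient culture contains cells that make heparan sulfate (HS). They can multiply within weeks and erase the contrast with the parent, so passage number alone would not reassure me.

Here, though, 10E4 reports HS on individual cells from the very harvest used for binding. The mutant has no positive subpopulation, and the bright parent shows that the stain worked. Mixing therefore does not explain the result, and I have no reason to subclone. The low signal from the control protein also argues against assay background as the explanation.

I will do the ordinary comparison. For each line, I will subtract the unstained median from the lectin median, plot the replicates, and report the difference with its uncertainty. The antibody histograms can go in the adjoining panel.

My sentence will read, "The lectin bound HS-positive and HS-negative CHO cells similarly, supporting HS-independent binding under these conditions." I will keep the claim to HS, since that is what the antibody detects, and send the figure today.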